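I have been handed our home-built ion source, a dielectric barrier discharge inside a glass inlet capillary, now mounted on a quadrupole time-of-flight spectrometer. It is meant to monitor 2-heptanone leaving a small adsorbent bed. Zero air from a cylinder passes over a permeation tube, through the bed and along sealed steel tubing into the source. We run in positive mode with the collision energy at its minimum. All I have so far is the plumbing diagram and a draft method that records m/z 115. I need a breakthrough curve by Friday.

First I must add water between the bed and the source. I will bubble a makeup stream through pure water so that it supplies about three quarters of the inlet flow, wait at least eight minutes, and calibrate at that constant humidity and dilution.

Otherwise m/z 115 could stay almost empty after breakthrough. With only a few ppm of water, this kind of discharge can still transfer protons, but from m/z 29, probably N₂H⁺. The energy released is the ketone's proton affinity minus that of the donor's neutral base. Taking 830 kJ/mol for the ketone, I get 830 − 494, or about 335, from N₂H⁺, against 830 − 691, or about 140, from H₃O⁺. The larger amount breaks up nearly all the MH⁺, whatever my collision setting. Monitoring an NO⁺ adduct is unlikely to rescue the measurement.

The mechanism is inferred from a few compounds on one instrument, so I should check it on ours.

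1. I will tune for low masses and scan blanks from about m/z 10, if our optics allow. Ions at 29, 30 and 32 indicate dry chemistry, while 37 and 55 indicate water clusters.
2. With humid gas and ketone, I will look for 115 and its hydrate at 133, then record collision-induced dissociation of 115, starting near 20 V in argon.
3. Leaving the source settings alone, I will switch to dry gas and let the reagent ions settle. I expect 45 and 55, with 55 now a fragment, and perhaps a tenth of the total current or less. Major fragments shared with the collision spectrum, and little McLafferty ion at 58, would support dissociative protonation.
4. If the cell can take CO₂, I will react selected 29 with it at zero collision energy. A product at 45 supports N₂H⁺, although some HCO⁺ could also be present.

I will file the dry and humid references separately and run Friday's curve humid.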